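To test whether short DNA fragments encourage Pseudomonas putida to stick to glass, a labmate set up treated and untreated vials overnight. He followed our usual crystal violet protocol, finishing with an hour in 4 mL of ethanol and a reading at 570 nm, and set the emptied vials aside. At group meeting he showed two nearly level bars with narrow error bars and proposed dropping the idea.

That decision is premature. A layer grown with DNA may keep more of its stain during ethanol elution, so level bars can conceal extra bound dye, however narrow the error bars. He should return to the emptied vials, add 4 mL of 10% (v/v) acetic acid to each regardless of appearance, wait one hour, and measure at 570 nm against that solvent. He should then present both fractions for both groups. More acid-released dye from the treated vials would reveal staining that his chart missed, although that ratio would describe only the leftovers.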